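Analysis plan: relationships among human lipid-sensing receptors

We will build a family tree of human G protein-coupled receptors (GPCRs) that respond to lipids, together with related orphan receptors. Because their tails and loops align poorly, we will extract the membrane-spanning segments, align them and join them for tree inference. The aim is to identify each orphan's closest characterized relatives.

Segments will come from Swiss-Prot annotation or, where that is missing, from CCTOP, a consensus constrained by experimental evidence. General benchmark standing will play no part in the choice. Some strong general performers miss the seven-helix count for roughly half the receptors in at least one human GPCR collection, and a skipped helix would make us align segments that do not correspond.

Because laboratories obtain conflicting results, including opposite rankings of HMMTOP and TMHMM, any stand-alone predictor must first qualify here. We will pass those two and two others through our extraction pipeline, using about 50 full-length GPCRs with well-supported counts from all the large subfamilies. A tool qualifies for counting helices in unannotated receptors if it matches about 90% or more and no subfamily performs badly. Otherwise, we will review settings, trimming and output parsing on several failures, and retain the default sources if errors continue.

Finding seven helices does not establish that they are correctly placed, so we will also inspect the aligned segments. Receptors with any other count will be held out of the tree until reviewed by hand.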